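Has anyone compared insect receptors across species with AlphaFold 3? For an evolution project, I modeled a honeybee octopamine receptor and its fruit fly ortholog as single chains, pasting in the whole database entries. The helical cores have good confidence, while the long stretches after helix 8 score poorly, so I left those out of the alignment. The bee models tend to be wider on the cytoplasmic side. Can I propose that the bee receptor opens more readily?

Best answer: First look at where those stretches went. The predictor can tuck a receptor's floppy C-terminus into its own G protein site, which is expected to favor opening even when the inserted residues score poorly. Two species have different tails and could suffer this to different degrees. Excluding residues from an alignment changes nothing about how the helices were placed.

Count the insertions, then resubmit both sequences cut at equivalent points just after helix 8. Make sure that helix still forms, and try a slightly different cut as a control. Use 20 seeds with five models each for both long and short versions. Make two-dimensional histograms of the Cα separations 3.50 to 6.36 and 5.58 to 8.47, using generic numbering.

Evidence for insertion comes from very limited experience, so this comparison is your check on whether it matters in insects. If the species gap disappears, suspect the tails. If it remains, you have a hypothesis for a conformational sensor experiment, though training bias could also produce it.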